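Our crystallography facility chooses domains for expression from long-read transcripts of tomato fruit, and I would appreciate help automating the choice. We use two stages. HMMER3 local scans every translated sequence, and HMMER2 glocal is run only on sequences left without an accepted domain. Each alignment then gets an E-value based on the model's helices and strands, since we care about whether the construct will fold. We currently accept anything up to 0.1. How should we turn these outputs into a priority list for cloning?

The most valuable change is to give each stage its own acceptance limit. Your glocal stage may look like the risky one, because rescoring erases penalties for loops it was forced to align. Yet 0.1 is likely to let through about half of its reported wrong-superfamily matches and nearer four fifths of HMMER3's. In your design, those early acceptances also prevent a second search.

Begin by confirming the fold-critical positions with DSSP. For unsolved families, use conservation, predicted secondary structure, complexity and globularity together, weighting each by the largest difference between true-positive and false-positive rates it achieves on solved ones. Models without such positions need another assessment.

Then assemble controls of known superfamily, keeping some superfamilies back. Record every model corresponding to each, search your entire library with both programs, and call all other matches negatives. Divide each alignment score into critical and remnant parts, converting both to E-values from the model calibration and database size.

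Now calculate, one program at a time, FPR(t) = negatives with critical E ≤ t / all reported negatives. Choose limits giving the same rate, perhaps 1%. HMMER3's will probably be a hundredth to a thousandth of HMMER2's. Calibrate the critical-to-remnant E-value ratio likewise, with small values pointing to support from the core.

For the cloning list, run both programs on every candidate, so that a skipped search isn't mistaken for a missing hit. Before thresholding, pair hits that share a model and overlap by 90% or more. Rank by the mean of (1 − FPR) × model coverage across both programs, scoring a missing hit as zero. This pushes partial domains down the queue.

Because the expected gap rests on little evidence, check sensitivity and error counts on the superfamilies you kept back, and look at convincing negatives for true structural likeness. The 1% describes reported wrong hits that pass, so it won't predict the share of misassigned clones. Recalibrate whenever the software, library or search settings change.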